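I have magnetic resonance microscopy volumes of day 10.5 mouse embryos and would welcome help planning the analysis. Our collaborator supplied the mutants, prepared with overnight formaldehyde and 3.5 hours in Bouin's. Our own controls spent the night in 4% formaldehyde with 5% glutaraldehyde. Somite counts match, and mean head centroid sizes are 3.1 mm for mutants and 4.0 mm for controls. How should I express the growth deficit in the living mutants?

You may have no deficit, because the fixatives alone could produce that gap. They shrink the tissue before it reaches any instrument, including your magnet.

Begin by dividing each mean by its own fraction retained. For the Bouin's schedule, 3.1 / 0.735 is about 4.2 mm. For your mixture, 4.0 / 0.95 is also about 4.2 mm. A shared allowance of 10–20% would preserve the misleading difference. Show both raw means and both factors with these estimates.

Treat this as provisional, since the factors assume even shrinkage in all directions, the evidence is slim, and other groups get varying results. To test them, split fresh, somite-staged litters between the protocols. Photograph each embryo submerged in the same orientation before fixation, afterward, and after imaging, then divide the processed mean centroid sizes by the fresh mean.

Before claiming a phenotype, prepare mutant and control littermates identically. Your 5% mixture is a sensible choice. Use those embryos for shape comparisons too, because enlarging the existing mutants will not remove any distortion caused by Bouin's.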